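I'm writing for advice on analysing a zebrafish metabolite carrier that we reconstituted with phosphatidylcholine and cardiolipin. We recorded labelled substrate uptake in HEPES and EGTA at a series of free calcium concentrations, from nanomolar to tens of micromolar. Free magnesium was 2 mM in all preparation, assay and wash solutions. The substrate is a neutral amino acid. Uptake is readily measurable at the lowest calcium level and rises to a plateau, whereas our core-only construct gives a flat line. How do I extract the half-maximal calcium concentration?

These curves arise as carriers move label into sealed vesicles, which retain it while the outside label is washed away. If anionic vesicles in low salt lose all their divalent cations, uptake can fail, and a calcium titration may simply trace its recovery. Your constant 2 mM free magnesium supplies counter-charges even at the bottom of the series, so that concern does not apply. The flat core-only line is what you would expect.

Go ahead with a standard fit.

1. Subtract the protein-free liposome background and take initial slopes.
2. Divide each slope by the moles of carrier incorporated.
3. Fit v = v₀ + (vmax − v₀) × cⁿ/(Kⁿ + cⁿ), where c is free calcium, K is the half-maximal concentration and n is the Hill coefficient. Let the basal rate v₀ vary, because the carrier works at low calcium.
4. Fit independent reconstitutions separately to estimate the uncertainty.

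Report K as an apparent activation constant, together with the pH, temperature and free magnesium, and give vmax/v₀ as the fold stimulation.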